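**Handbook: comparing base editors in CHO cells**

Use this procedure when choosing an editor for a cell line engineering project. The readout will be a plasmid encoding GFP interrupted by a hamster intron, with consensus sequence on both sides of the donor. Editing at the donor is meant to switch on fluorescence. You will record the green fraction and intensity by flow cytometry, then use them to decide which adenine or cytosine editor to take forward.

The consensus sequence around the donor matters most here. With such flanks, mouse Vim intron plasmids stay fluorescent in HEK293T and N2a cells after any single substitution in the first two intron bases. A conventional one-base sensor is therefore on before editing. The same breadth of tolerance isn't established for other introns, so treat it as something to check for in CHO cells.

1. **Change both donor bases in each candidate.** This is what turns the Vim reporter off. Design several, since darkness isn't established for every double mutant.

2. **Make each candidate one edit away from a single mutant.** A tolerated single mutant serves as the on state, so the editor need not rebuild the canonical donor. To report both editor types with one plasmid, let adenine editing restore the first base and cytosine editing restore the second.

3. **Clone the expected edited products.** They show how much signal a successful edit can give. Don't assume that they will be as bright as the parent.

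4. **Clone likely bystander products too.** An additional edit in the neighboring exon can destroy fluorescence and hide a successful donor edit.

5. **Transfect each construct separately, in triplicate, with a transfection marker and no editor.** Include the intact parent to show that the reporter works, and marker-only wells to define background.

6. **Compare percent positive and intensity at three days.** Gate on the marker so that poor delivery isn't mistaken for darkness. The parent must be bright for the comparison to count.

7. **Judge the off states.** A single mutant that stays dark in these cells is a usable off state, but cannot be an on state. If single and double mutants both glow, examine gating and splicing-independent fluorescence. This comparison finds usable constructs without explaining their signal.

8. **Select the sensor.** Both states must work for green cells to report editing. Run the editor comparison with a candidate that sits at background and whose edited products are strongly fluorescent.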